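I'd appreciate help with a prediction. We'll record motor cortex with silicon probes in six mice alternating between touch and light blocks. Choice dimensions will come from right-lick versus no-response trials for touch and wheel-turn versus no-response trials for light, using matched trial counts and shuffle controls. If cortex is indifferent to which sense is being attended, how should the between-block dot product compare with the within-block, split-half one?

Comparing choice dimensions across contexts works most cleanly in tasks where the animal reports its decision with the same movement in both. The method relies on that, because a response versus no-response contrast captures everything that differs between those trials, including preparing and executing the action. With a shared action, a rotation of the dimension can reasonably be attributed to context.

Your task lacks that property. The touch dimension contrasts licking with no response, while the light dimension contrasts wheel turning with no response. Motor cortex represents tongue and forelimb movements with substantially different population patterns, so the dimensions should diverge even if the attended sense is irrelevant. Shared arousal, posture and movement initiation signals may provide some overlap, but they would have to swamp the effector-specific activity to align the two, which is unlikely here.

Matching trial counts and shuffling labels address sampling noise and chance alignment, leaving this difference intact. Using a window before movement onset would not rescue the comparison either, since preparatory activity is also action-specific. Because sense and action always change together, regression cannot cleanly separate them.

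Expect the between-block dot product to be clearly lower than the within-block, split-half value, though possibly above shuffle, even in a cortex indifferent to modality. That gap would not demonstrate an effect of attention. To test for one, require the same response in both blocks, or cross both senses with both actions and compare touch with light for a fixed action. Only then would indifference predict approximately equal values.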